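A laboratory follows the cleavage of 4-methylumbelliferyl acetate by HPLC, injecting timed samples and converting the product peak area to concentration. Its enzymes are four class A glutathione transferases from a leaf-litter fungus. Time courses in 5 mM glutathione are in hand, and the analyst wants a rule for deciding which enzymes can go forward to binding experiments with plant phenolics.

Product can come from spontaneous hydrolysis, from glutathione itself, and from the enzyme, which can work slowly without glutathione. At glutathione concentration G, initial rates therefore add:

observed(G) = blank(G) + enzyme(G).

Glutathione accelerates some isoforms and suppresses others, so enzyme(5 mM) cannot predict enzyme(0). The existing runs alone could reject usable proteins.

Measure observed(G) − blank(G) at both zero and 5 mM, sampling 2 µM enzyme and 200 µM ester over an hour. Accept a clearly positive difference in either condition. Then detect phenolic binding as a decrease in enzyme(0).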